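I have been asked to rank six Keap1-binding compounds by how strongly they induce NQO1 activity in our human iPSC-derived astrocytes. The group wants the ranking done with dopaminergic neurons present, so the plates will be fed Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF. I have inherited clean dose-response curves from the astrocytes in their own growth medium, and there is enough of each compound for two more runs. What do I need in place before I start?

I should try the astrocytes alone in Neurobasal/B-27, alongside the planned medium and their growth medium, before spending any compound. Advanced DMEM/F12 neuronal medium can switch on Nrf2 in primary human astrocytes so strongly that Keap1-directed drugs add nothing in co-culture. All six compounds could come out at about 1-fold, and dividing by matched vehicle would hide the reason. The evidence is thin, so I need to check whether iPSC-derived cells do this too.

I will match the co-culture density and time in medium, give vehicle or 10 nM CDDO-Me for about 30 hours, and read NQO1 within the linear range. For each medium, B is its vehicle activity over growth-medium vehicle activity, and F is treated over its own vehicle. High B with F near 1 suggests a ceiling. Nrf2 siRNA should remove that rise, while control siRNA should leave it.

Dropping cAMP or GDNF is unlikely to help, since the rise needs neither them nor neurons, and extra wells cannot lift a ceiling. I will choose a base with B near 1 and F intact, then confirm differentiation and induction in co-culture before ranking anything.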